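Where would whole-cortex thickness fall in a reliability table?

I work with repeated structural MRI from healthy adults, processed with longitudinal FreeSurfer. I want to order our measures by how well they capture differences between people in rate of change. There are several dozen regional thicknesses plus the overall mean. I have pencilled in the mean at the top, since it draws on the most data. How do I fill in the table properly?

Your numbers come from two sources of variation: people really thin at different rates, and every scan adds error. Averaging cancels the region-specific part of each and keeps the cortex-wide part of each. The reductions roughly balance, so pencil the mean in around the middle or a little higher.

For each row, calculate S/(S + E/T).

S is the variance of individual slopes, in percent per year, after removing nonlinear age, sex and scanner effects. Take it from similar adults scanned at least four times across more than four years, since two-year slopes mostly reflect noise.

E is half the variance of paired percentage differences from rescans days to weeks apart. Repeats within one session can make it look too small.

T is the sum of squared deviations of your scan times from their mean. Visits at years 0 and 4 give 8.

Then rebuild the table using different cohorts for S and E. Expect substantial reshuffling, and trust only positions that persist. Print the reliabilities too, because even the top row may be poor.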